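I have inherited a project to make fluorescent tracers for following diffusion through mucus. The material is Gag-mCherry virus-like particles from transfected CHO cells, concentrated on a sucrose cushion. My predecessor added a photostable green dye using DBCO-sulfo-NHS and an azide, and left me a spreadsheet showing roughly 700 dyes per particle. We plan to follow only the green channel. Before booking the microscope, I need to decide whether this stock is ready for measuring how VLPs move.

I should test whether co-purified extracellular vesicles explain the green signal before recording any tracks. A shared parent cell does not guarantee equally reactive surfaces. With HEK293 material, vesicles can take almost all the dye while some 95% of VLPs look unlabelled. I don't know whether CHO behaves that way, but if it does, I would mostly be filming vesicles.

I'll begin with nanoparticle tracking, using mCherry for VLPs and scattering for everything. That gives my vesicle fraction, f = 1 − VLPs/total. I'll also redo the spreadsheet's average, M, subtracting a reaction with DBCO omitted. Should 700 hold up and f turn out to be 0.2, vesicles would need M/f = 3,500 dyes apiece to account for it all.

Can they take that much? To find out, I need vesicles from mock-transfected CHO cells grown on the same schedule. A spare overgrown flask won't do, because culture history can alter uptake. I'll match the vesicle concentration and reaction conditions, measure their load E, and calculate (M − fE)/(1 − f) for the VLPs, carrying the replicate errors through. If the interval includes zero, I can't claim labelled VLPs.

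Mock vesicles are only a stand-in, so I also want two-colour images. I'll tally red-only, green-only and dual spots, pairing peaks only within about 200 nm. Dual spots over all red spots gives my labelled fraction. If the green-only share is close to f, probably nearly every vesicle is dyed, though I can't see undyed ones. I'll compare spot intensities as well, remembering that our confocal could miss tens of dyes on a VLP.

If the images and arithmetic both implicate vesicles, this stock might suit a vesicle diffusion project. For VLP tracks, I would try a genetically encoded label instead.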